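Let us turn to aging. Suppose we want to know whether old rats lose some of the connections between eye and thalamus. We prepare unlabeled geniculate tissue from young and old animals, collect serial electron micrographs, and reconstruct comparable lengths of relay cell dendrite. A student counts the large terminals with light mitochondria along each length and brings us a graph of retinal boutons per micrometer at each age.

That axis should read "putative retinal boutons." Interneuron dendrites form F2 terminals of similar bulk, sometimes with light mitochondria, and counting them could hide or mimic a retinal loss. At both ages, inspect each light or ambiguous terminal from end to end, whatever its size. Remove it if it receives a synapse or traces back to an interneuron dendrite. Then plot the density with and without the unresolved cases. Support for this concern comes from mice and varies among labs, so test it in your rats by tallying how many light terminals prove to be F2.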